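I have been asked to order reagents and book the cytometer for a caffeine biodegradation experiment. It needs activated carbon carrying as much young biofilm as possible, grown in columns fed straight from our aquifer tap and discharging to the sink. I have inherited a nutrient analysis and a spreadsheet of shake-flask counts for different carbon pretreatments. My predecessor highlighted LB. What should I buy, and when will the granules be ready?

Both answers depend on the preload, and those flasks could mislead me because their minerals were never replaced. I need concentration × flow × eight days ÷ dry bed mass, for nitrogen and phosphorus separately. If that approaches 1.2 and 0.26 mg per gram respectively, I will order sucrose at 24 mg per gram. It stays adsorbed while the water delivers minerals, potentially giving severalfold more biofilm than LB. I will book around day eight, before biomass declines. That timing is approximate and comes from one water, so I will also sample either side.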